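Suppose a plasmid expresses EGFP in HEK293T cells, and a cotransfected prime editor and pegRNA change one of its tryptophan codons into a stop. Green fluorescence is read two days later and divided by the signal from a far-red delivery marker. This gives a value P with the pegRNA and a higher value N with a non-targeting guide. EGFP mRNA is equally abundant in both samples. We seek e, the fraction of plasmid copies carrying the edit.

If only editing removed signal, P would equal N(1 − e). However, a targeted nickase can suppress a fraction b of protein without editing or reducing mRNA. Assuming edited copies are dark and the effects multiply, P = N(1 − b)(1 − e). Hence 1 − P/N = e + b(1 − e), which overshoots e.

To find b, transfect the same pegRNA with nickase lacking reverse transcriptase, giving K = N(1 − b). If both enzymes cause equal background, e ≈ 1 − P/K. This approximation is unvalidated, so check it by amplicon sequencing and report e as exact-edit reads over all aligned reads.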